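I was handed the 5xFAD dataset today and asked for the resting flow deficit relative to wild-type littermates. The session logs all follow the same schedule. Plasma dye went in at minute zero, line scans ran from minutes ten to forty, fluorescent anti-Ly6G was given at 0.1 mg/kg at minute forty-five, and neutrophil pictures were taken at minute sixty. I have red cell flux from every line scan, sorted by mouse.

Could the label have narrowed the gap? That is a concern when flow is recorded after anti-Ly6G, which can raise it selectively in amyloid mice, probably by making neutrophils less adhesive. Support is limited and labs report mixed results, so for post-injection flow I would check with paired recordings in both genotypes.

But these scans ended five minutes before the antibody went in. My flux values are untreated baselines. I will average within each mouse, compare genotypes as usual, and report 1 − (model mean / control mean) with a confidence interval.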